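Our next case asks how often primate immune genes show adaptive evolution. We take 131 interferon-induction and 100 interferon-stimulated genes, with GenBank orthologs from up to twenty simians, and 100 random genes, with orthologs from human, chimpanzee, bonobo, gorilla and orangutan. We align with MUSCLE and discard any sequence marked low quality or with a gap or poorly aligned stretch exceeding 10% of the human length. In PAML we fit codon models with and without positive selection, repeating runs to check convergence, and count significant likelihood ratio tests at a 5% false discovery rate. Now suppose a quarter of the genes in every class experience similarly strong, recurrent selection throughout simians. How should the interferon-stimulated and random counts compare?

We might expect about 25 genes in each class, but a significant test requires enough substitutions to reveal selection, so we must ask whether both classes supply similar information. They do not. The random genes come from at most five great apes, whose coding sequences differ by roughly 1–3%. Even a recurrently selected codon will seldom change more than once on that short tree. Up to twenty simians provide several times the total branch length, allowing repeated changes at the same sites to stand out.

Pruning will shrink some immune alignments, but it would have to remove nearly all the monkeys to erase that advantage. Neither convergence checks nor false discovery control restores the missing power. To compare fairly, we would need the same broad species set for both classes.

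As designed, we should find substantially more significant interferon-stimulated genes, though probably fewer than 25, and few or no significant random genes, even though selection is equally common in both.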